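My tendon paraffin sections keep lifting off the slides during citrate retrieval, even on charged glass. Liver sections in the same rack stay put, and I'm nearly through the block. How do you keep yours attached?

Gentler retrieval is your best bet, because tendon's dense collagen shrinks near boiling and pulls itself off the glass.

- Retrieve in citrate at 60 °C overnight in a sealed jar, then cool fully and rinse gently.
- Cut at 3 to 4 µm onto an additive-free water bath, drain well, dry overnight at 37 °C, and bake at 60 °C for one to two hours. Already cut slides can be baked too.
- If they still lift, use stronger adhesive slides, such as Superfrost Plus Gold.
- If staining is weak, try pepsin at 37 °C for 10 to 15 minutes instead, provided the epitope tolerates it.

Test adhesion on spare tendon and staining on a positive control before cutting more of your block.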